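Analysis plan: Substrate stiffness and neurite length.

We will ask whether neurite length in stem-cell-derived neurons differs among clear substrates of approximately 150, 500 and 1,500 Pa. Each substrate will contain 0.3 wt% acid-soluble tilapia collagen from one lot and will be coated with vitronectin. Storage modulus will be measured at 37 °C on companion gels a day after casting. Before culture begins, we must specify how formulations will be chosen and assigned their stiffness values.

Unneutralized collagen will be crosslinked at a constant NHS:EDC molar ratio of 0.1, since conventional ratios of 0.5–1 give irregular responses that undermine interpolation. Because expected values rest on limited evidence, we will calibrate our lot at 22, 50 and 100 mM EDC and interpolate between neighboring points. Provisional doses for the three targets are 22, 37 and 100 mM. Doses of 10 mM or less are excluded because they do not gel stably. We will treat stiffness as rising toward a plateau above 100 mM, with no declining phase.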